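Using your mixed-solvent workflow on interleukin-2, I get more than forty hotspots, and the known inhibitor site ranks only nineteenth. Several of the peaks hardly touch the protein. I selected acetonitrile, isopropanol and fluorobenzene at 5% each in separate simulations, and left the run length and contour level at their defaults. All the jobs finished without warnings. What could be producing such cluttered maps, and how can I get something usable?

My best bet is a contour level low enough to count bulk fluctuations as hotspots. Check these in order:

- Recontour protein-aligned maps at about five times bulk density, raising it until roughly ten sites remain. Discard peaks over 5 Å from the protein.
- Compare maps from each half of a run. If peaks move, sampling is too short, so try five 100 ns replicas per probe.
- Look for fluorobenzene droplets, since 5% far exceeds its solubility. If present, rerun at about 0.2 M with repulsion between probes.

Rank the survivors by agreement across probes and replicas. The IL-2 inhibitor site is partly cryptic, so if it still ranks poorly, check whether the groove around Phe42 opens. Mapping an inhibitor-bound structure with the ligand removed is a good positive control.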